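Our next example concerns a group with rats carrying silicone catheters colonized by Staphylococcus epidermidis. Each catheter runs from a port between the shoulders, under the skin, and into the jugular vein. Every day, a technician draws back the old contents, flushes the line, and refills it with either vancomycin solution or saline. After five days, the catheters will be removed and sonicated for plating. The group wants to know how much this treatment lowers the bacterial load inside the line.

Keep the catheters intact, and fill each lumen completely for the same dwell time in both groups. That is the treatment they want to measure, and their design already delivers it.

You may remember that buried tubing can give misleading antibiotic results. That happens when loose segments lie under the skin without flow and the drug must arrive from the body. Tissue and immune cells plug the ends and can shield the biofilm, so we split those segments before inoculation and place them open side down. But look at what this technician does. She flushes a working line and puts the antibiotic straight into it. This is lock therapy, and the drug has direct access to the lumen.

So proceed normally. At removal, rinse out residual antibiotic, take equal lengths from matching positions, clean the outer surface, sonicate, and plate. Obtain one log10 CFU value per rat, then subtract the vancomycin mean from the saline mean. Include rats sampled before the first lock if you want to distinguish killing from growth inhibition.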